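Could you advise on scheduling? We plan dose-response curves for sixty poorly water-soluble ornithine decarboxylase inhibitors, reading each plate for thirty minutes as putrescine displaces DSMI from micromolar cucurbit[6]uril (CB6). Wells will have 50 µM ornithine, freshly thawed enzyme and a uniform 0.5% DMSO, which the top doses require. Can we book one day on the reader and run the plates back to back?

Hold the booking, because your timetable assumes that a concentrated ingredient common to all wells does nothing. Small chemical effects grow with excess, and keeping the ingredient uniform hides them from comparison. Yeast growers know the pattern: citrate-phosphate added just to hold a neutral pH can delay growth badly, although the cause there is unknown.

For you, the ingredient is 70 mM DMSO, set against a micromolar reporter. Every dose would read low, with little between full inhibition and none. You could spend the day collecting curves too shallow to fit, and dismiss potent compounds.

DMSO and DSMI compete for the same CB6 cavity. Around 0.056% solvent removes half the signal, and yours removes about nine-tenths, which normalising to vehicle cannot recover. Schedule a pilot first, titrating DMSO against the reporter to confirm a limit near 0.005%. Then plan on reporter-free reactions, with timed aliquots diluted 100-fold into CB6/DSMI and read promptly. Use the pilot to check matched putrescine standards up to 0.5 µM, the most you can have after dilution. Once those fix your incubation time, stagger the plates around the sampling steps and book the reader.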